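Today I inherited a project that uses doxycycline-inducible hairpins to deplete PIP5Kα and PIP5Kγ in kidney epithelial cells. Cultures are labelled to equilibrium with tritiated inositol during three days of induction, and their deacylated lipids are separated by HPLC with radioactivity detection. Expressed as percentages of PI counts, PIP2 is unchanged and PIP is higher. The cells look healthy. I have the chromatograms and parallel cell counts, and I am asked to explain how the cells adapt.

Most people would start by blotting for a compensating kinase. That assumes PIP2 was maintained, which these percentages cannot establish. Sustained depletion of both isoforms can lower PI in viable cells, and changing the detector doesn't change the arithmetic. Equal fractional losses of PI and PIP2 cancel, while constant PIP seems to rise. Evidence across cell lines is thin, so I must check ours.

I will compare PI counts per cell between matched induced and uninduced cultures, repeating with a recovery standard if necessary. The percentages stay only if the confidence interval excludes a consequential PI shift.

Otherwise I need recovery-corrected PIP2 counts per cell, which may scatter badly. Using the controls' coefficient of variation, I will estimate 16 × (CV/d)² replicates per group for 80% power to detect a fractional loss d. If our data cannot resolve it, my answer is "undetermined." I will then titrate a pan-PIP5K inhibitor for about 30 minutes in labelled, uninduced cells, recheck PI, and confirm with a second compound.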